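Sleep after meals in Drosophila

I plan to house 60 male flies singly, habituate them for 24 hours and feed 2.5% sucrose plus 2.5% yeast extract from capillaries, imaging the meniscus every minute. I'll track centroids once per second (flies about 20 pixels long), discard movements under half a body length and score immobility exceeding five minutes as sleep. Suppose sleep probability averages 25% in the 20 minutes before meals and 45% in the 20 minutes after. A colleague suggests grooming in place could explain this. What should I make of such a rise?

A rise from 25% to 45% means four extra minutes of scored sleep in a 20-minute window, from five minutes to nine. The same flies and tracking rule supply both figures, so constant misclassification largely cancels. Grooming need not cancel, because flies clean themselves after feeding, and a grooming fly can easily stay within the ten-pixel threshold.

The question is whether it could supply four minutes per meal. Grooming bouts usually last seconds to tens of seconds and are often interspersed with walking, whereas a sleep score requires five unbroken minutes without displacement. Grooming alone will rarely meet that requirement. It could lengthen a real sleep bout at its start, or push a borderline pause over five minutes, which would add that whole pause to the total. However, explaining the entire rise this way would require an extra qualifying pause after most meals. Some inflation is plausible, but that much is unlikely, and such pauses would still consist mostly of rest.

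The windows also differ in that one ends with a fly walking to food, which forces sleep towards zero just before the meal. Yet the other begins with an awake fly that must finish feeding and settle, so the constraint acts on both sides. Provided that sleep is counted from the start of each qualifying bout and feeding minutes are excluded, this should largely balance. A timing error of about one minute from the meniscus imaging is also small against a four-minute gain.

The rise is best read as a real increase in sleep after meals, by the standard immobility definition, with grooming probably a minor contributor to its size. Scoring a sample of post-meal video would quantify that contribution, and reduced responsiveness to gentle vibration would further distinguish sleep from quiet wakefulness.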